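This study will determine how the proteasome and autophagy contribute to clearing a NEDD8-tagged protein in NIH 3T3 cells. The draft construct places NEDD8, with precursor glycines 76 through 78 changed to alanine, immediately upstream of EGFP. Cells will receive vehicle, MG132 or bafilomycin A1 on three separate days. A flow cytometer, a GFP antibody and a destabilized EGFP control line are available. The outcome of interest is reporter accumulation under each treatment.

The customary analysis would compare mean fluorescence between drug and vehicle using the construct as drafted. That would understate accumulation and could miss autophagy altogether, because the direct fusion emits very little light in mammalian cells. We will instead proceed as follows.

1. We will separate NEDD8 from EGFP with an eight-residue spacer, which can recover fluorescence without stabilizing the protein. Support for any particular spacer is limited, so we will build two.

2. Each reporter line and the control will receive vehicle or 10 µM MLN7243 for three hours to inhibit ubiquitin E1. Samples will be split between cytometry and one GFP blot within the linear range. We will quantify the fusion near 36 kDa and look for free GFP near 28 kDa.

3. Brightness will equal (treated minus untreated mean fluorescence) divided by (treated minus untreated band intensity). Candidates severalfold dimmer than the control will be rejected. If both fail, blots will supply the primary outcome.

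4. A cycloheximide chase, read by blot, must confirm rapid turnover.

5. We will then compare the inhibitors by flow and verify every negative result by blot, particularly for bafilomycin A1.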